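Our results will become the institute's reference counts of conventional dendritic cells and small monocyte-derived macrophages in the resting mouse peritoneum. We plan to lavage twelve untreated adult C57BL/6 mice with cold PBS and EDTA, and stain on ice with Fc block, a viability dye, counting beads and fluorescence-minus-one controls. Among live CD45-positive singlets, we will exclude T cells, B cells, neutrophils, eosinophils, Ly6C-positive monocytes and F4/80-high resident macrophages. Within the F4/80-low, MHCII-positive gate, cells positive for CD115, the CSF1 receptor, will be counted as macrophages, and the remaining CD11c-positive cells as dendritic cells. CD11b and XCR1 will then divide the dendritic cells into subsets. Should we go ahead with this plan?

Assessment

CD115 is readily lost from the cell surface during warm handling, which would move macrophages into the dendritic cell gate. Cold lavage, EDTA and staining on ice make that unlikely here. Contamination by the much more numerous B cells and resident macrophages is also well controlled by the exclusion gates, singlet selection and Fc block. Lavage recovery will vary, but twelve mice reduce the standard error to under a third of the standard deviation between animals, which is adequate for reference counts of recoverable cells.

The remaining question is whether CD115 actually separates the two lineages. Conventional dendritic cells arise from progenitors that express the CSF1 receptor, and although the XCR1-positive subset largely switches it off, CD11b-positive type 2 cells can retain it. These cells are also F4/80-low, MHCII-positive and CD11c-positive, so they would pass every earlier gate. Small peritoneal macrophages can themselves express CD11c and CD11b, meaning that nothing else in the panel resolves the overlap.

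Any dendritic cell carrying CD115 would thus be counted as a macrophage before subset analysis began. Because both populations are small, the transfer could matter to each. For illustration, if their true numbers were equal and a third of the dendritic cells stained positive, the reported ratio would be two macrophages per dendritic cell. The XCR1-positive share would also be inflated. Fluorescence-minus-one controls only establish that staining is real, and more mice would simply make the biased estimate more precise.

The plan should not become the institute's reference with CD115 as the sole dividing marker. Some misclassification is likely, although its size is uncertain. First run a small pilot in Zbtb46 reporter mice, which mark conventional dendritic cells, adding CD26 and CD64 and examining the CD115-positive, CD11c-positive fraction in particular. Then count the twelve mice using the surface gate that best matches the reporter.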